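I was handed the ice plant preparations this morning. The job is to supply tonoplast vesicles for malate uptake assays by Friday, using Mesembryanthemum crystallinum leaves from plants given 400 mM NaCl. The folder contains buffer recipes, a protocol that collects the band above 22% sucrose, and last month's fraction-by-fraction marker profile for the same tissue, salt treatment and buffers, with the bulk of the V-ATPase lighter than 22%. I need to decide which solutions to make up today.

I should make up the 22% step and follow the protocol as written. A light cut loses tonoplast when the vesicles are denser than the cushion, which is about 1.09 g/mL. Salicornia bigelovii shoots are the example I know, with tonoplast estimated at 1.11–1.13 g/mL. Given a salty succulent whose membranes nobody had mapped, I would first find the marker peak on a continuous gradient and place my steps around it.

Here the folder already answers that question. The profile covers my tissue, salinity and buffers, and it puts most of the marker on the side I will collect. Being a halophyte does not by itself make a plant's tonoplast dense. Another overnight run would repeat what we know, and a heavier cushion would invite contamination from other membranes.

So I will keep the recipes unchanged, particularly EDTA and magnesium, and lift off the upper band. These vesicles must transport, which rules out carbonate or urea washes. Before handing them over, I will check as usual that they give bafilomycin-sensitive fluorescence quenching and that ammonium restores the signal.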